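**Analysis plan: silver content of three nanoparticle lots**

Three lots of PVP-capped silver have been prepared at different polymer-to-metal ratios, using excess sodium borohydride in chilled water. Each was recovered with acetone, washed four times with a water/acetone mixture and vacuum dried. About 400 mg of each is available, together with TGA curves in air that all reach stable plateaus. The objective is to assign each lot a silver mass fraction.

Each lot should be assigned its silver fraction by chemical assay, with the TGA residue treated solely as an upper limit. Borohydride converts to sodium borate, which is poorly soluble in acetone-rich liquid and can return to the pellet at every wash. It loses water on heating but stays in the residue. Contamination on the order of a fifth of the crystalline material is plausible, but the supporting evidence is limited, so no fixed correction will be used.

1. We will collect powder diffraction patterns from 5 to 90° 2θ with copper radiation and inspect the region below the first silver peak, near 38°, for borate reflections.

2. All crystalline phases will be quantified by Rietveld refinement. These fractions omit polymer and amorphous borate, and strong X-ray absorption by silver may depress its apparent share.

3. Where the salt is tincalconite, a hydrated sodium borate, provisional silver content will be calculated as w = R × S / (S + 0.69T). R is the TGA residue fraction, S and T are the refined weight fractions of silver and tincalconite, and 0.69 is the share of the salt's mass left after dehydration.

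4. Weighed portions will be digested in nitric acid and analyzed by ICP-OES. Silver mass divided by portion mass will be the reported value, and this step takes priority if material runs short. Later doses will be calculated by dividing the required silver mass by this value.

5. Each assay will be compared with R. A match will support a residue of pure silver, whereas a lower assay will trigger boron and sodium measurements. Mass loss below about 200 °C will be noted as possible hydrate water, but its absence will not clear a lot.

6. Any lot needing salt removal will be dialyzed against water, dried and assayed again.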